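A lipid chemist might reasonably assume that ceramides stay with phospholipids when fat is washed out of aqueous methanol with hexane. In fact, some depart in the hexane, and the resulting profile is short of ceramides. A purification can remove wanted material along with the unwanted, and take it unevenly. Examining both layers reveals this.

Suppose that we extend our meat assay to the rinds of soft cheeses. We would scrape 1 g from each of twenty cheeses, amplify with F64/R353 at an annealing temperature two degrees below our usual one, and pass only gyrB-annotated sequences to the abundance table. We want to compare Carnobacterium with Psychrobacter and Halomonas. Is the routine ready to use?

The annotation filter also divides a sample in two, and nobody examines the rejected layer. In meat Firmicutes, that layer contains parE, a paralogue amplified by the same primers. It carries 70–95% of Carnobacteriaceae reads, whereas Proteobacteria, the group containing our other two genera, yield only gyrB. We should therefore suspect that Carnobacterium will look severalfold scarcer than it is, and be dismissed as a minor resident.

The meat percentages can't serve as correction factors with new strains and altered PCR conditions. Nor need we adjust the separation as the chemist does, since we can count both fractions. Amend the routine as follows.

1. Assign reads against gyrB and parE together, including references from cheese species.
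2. Measure each species' parE share in a few rinds under the new conditions.
3. Wherever parE amplifies, add it to that species' gyrB count without halving, and divide by all reads of both genes.
4. Check the pooled proportions against a mock community and genus-level 16S profiles.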